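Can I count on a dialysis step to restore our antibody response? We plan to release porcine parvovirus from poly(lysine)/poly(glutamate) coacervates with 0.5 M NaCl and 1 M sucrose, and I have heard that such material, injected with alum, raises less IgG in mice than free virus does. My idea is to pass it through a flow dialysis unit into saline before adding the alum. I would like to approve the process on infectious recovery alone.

No. Exchange is worth trying, but it is not sure to work. The deficit occurs with unheated, infectious virus, so good recovery cannot approve the process. Salt and sucrose may impair the alum, but the polypeptides or undissolved droplets could be responsible instead. Dialysis may retain both, and lowering the salt can let droplets re-form.

Examine the dialyzed material by microscopy at injection concentration, and measure its antigen content. Then immunize with unheated dialyzed material, undialyzed material, free virus in buffer, and free virus in release solution, at equal antigen and alum doses. Add a polypeptide-only group. Titrate IgG against native virus, and express each coacervate group's geometric mean titer as a ratio to each free-virus control, with confidence intervals.

A weaker response to free virus in release solution than in buffer would support pursuing exchange. If the solution appears harmless and the deficit persists, try removing the polypeptides before adding alum, tracking antigen loss. Adopt the dialysis unit only once the antibody response shows that it helps.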